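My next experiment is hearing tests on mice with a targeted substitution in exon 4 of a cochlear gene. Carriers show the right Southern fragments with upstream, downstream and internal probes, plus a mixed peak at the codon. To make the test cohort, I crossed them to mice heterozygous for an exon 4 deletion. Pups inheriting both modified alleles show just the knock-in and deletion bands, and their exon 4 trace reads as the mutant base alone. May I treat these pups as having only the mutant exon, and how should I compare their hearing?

You may. Replacement is uncertain when a knock-in has been examined only opposite a wild-type chromosome, which can conceal a normal copy kept by a large tandem duplication. In your pups, the opposite chromosome has no exon 4. Any retained normal exon would have appeared as a third band and a normal base. Both are absent, so the usual reading stands and you can go straight to phenotyping.

Record auditory brainstem responses from all four littermate genotypes at the same age, balancing the sexes. Keep anaesthesia, body temperature and speaker calibration consistent, and have thresholds scored blind across your chosen frequencies.

Make knock-in/deletion versus wild-type/deletion your primary comparison, because it sets the mutant allele against the normal one with the same partner. Compare knock-in/wild-type animals with the wild-type and wild-type/deletion groups to look for a dominant effect. In the analysis, treat frequencies as repeated measurements within each mouse and account for litter. Include the blot and trace from the compound pups as your evidence for replacement.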